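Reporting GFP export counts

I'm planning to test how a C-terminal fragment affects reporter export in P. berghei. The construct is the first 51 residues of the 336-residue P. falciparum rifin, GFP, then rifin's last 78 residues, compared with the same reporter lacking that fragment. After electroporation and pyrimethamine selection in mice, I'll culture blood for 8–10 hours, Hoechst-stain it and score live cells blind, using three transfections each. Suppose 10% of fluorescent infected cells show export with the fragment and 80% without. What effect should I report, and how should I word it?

The first thing I would question is the shortened rifin itself, since the missing middle might contribute to export. However, both reporters lack it, and 80% export without the fragment shows that the first 51 residues suffice. Truncation limits what you can say about native rifin, but leaves your comparison intact.

GFP also does more than label: once folded, it must be unfolded to cross the vacuolar membrane. It evidently permits export here, although it could behave differently beside the tail, which probably includes a transmembrane segment. That would still be an effect of adding the fragment to this reporter.

Pyrimethamine selection, culture and brief Hoechst staining could alter parasite health or stage, but both lines share them, and they would need a large, construct-specific effect to explain this gap. That is unlikely.

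Report a 70 percentage point decrease, equivalent to an eightfold lower proportion, with the values for each transfection and a confidence interval. You could write: "Adding the C-terminal 78 residues of rifin reduced the proportion of GFP-positive infected cells with detectable reporter export from 80% to 10% in P. berghei." Keep the claim to this reporter and to the proportion of cells, since you haven't measured the amount of protein exported.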